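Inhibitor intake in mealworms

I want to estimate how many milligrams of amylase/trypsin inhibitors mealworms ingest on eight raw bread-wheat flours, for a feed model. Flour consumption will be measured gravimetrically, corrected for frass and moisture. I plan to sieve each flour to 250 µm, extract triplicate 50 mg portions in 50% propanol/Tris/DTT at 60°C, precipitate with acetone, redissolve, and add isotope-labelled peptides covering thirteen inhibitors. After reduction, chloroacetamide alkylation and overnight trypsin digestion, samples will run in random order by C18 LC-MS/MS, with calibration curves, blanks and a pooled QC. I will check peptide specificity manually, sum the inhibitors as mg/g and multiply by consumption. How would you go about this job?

The feed model needs absolute milligrams, so we should follow the protein from flour to detector and mark where it could disappear unnoticed. The labelled peptides correct for ion suppression and peptide losses after we add them. They cannot account for anything lost during extraction, precipitation or redissolving.

Extraction is the first candidate. These inhibitors are small, disulfide-rich proteins usually recovered in aqueous salt solutions, but many also dissolve in aqueous alcohol, and warm DTT should help release them. The solvent is therefore plausible, although we cannot assume it recovers all thirteen equally. Destroying their activity does not matter, since we are measuring mass through peptides.

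The acetone step worries me more. Small, alcohol-soluble proteins may precipitate incompletely from a propanol mixture and leave with the supernatant. This extractant also dissolves abundant gliadins and reduced glutenins, which can form a stubborn pellet that traps inhibitors. Both losses would lower our estimate, perhaps differently among flours with different gluten contents. Triplicates, calibration curves and the pooled QC could all look excellent despite that bias.

The remaining risks seem smaller. Raw flour has no baking-induced cross-links, and reduction, alkylation and overnight digestion should largely overcome the inhibitors' resistance to trypsin. Your specificity check addresses double counting of shared peptides, and consumption is already corrected for frass and moisture. Sieving is harmless provided we analyse the same material that the larvae eat.

I would make two changes. First, replace acetone precipitation with evaporation of an extract aliquot, then add standards and digest in that same tube, discarding nothing. Second, before the main run, re-extract residues from a low-protein and a high-protein flour with ammonium bicarbonate, adding that extraction routinely if it releases appreciable inhibitor. I am fairly sure the original workflow risks underestimating intake, although I cannot say by how much, and laboratories comparing such extractions have had mixed results.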